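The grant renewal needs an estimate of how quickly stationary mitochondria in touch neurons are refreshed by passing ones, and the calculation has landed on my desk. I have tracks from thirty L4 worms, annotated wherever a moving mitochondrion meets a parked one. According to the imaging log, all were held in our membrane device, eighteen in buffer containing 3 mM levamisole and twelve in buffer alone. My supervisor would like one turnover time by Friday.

Normally I would divide all the encounters by the total observation time of stationary mitochondria and invert the rate, but that would build a drug effect into our answer. Levamisole approximately doubles the share of mitochondria on the move, even under a membrane, and encounters become more frequent. Turnover could look too fast. The drug also slows anterograde travel, but I can't count on that to compensate.

First, then, I split the files by buffer. Friday's number comes from the twelve untreated worms. For each, I'll calculate encounters / (stationary mitochondria × hours recorded). I'll average those rates, take the reciprocal, and bootstrap over animals for an interval. I should label it time between encounters, because meeting doesn't prove exchange.

The other eighteen get their own row. After verifying that pressure, region, duration, and movement threshold match, I'll compare moving fraction, speed, and encounter rate individually between buffers. Support for a turnover bias is tentative, and this will show whether our encounter rates shift. Whatever it shows, the sets stay separate, and I'll state that the estimate describes restrained animals.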